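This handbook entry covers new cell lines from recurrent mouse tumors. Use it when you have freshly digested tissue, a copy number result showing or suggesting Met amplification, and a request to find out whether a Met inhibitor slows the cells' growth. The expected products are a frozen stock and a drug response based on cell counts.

1. Include 250 ng/mL HGF from first plating. Amplified Met can still require its ligand, which serum, EGF and insulin may not replace.

2. Maintain a smaller HGF-free culture to check the need, because evidence is limited and differs among labs.

3. Test vehicle and 500 nM crizotinib for three days, both with and without HGF. Ligand-starved cells may barely divide and so look insensitive.

4. Compare doublings, log2(final count/starting count), at matching HGF levels. Never score resistance against a control that did not grow, since there was no growth to inhibit.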